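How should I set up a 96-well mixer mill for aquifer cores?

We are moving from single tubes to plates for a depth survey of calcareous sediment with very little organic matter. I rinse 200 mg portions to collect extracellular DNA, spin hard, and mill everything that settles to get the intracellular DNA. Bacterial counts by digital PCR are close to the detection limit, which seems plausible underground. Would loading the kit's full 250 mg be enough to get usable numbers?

Try milling the cells without the sediment first. In a well, just as in a tube, a normal load of solids can lose you more DNA than its attached bacteria add. Adsorption and shielding of cells are possible causes, though neither is proven. Loading more could make matters worse.

1. To each 200 mg, add 800 µL of 0.12 M sodium phosphate (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone. Mix gently for two 5-minute periods, chilling between them.
2. Spin at 500×g for 10 minutes at 4 °C and save the liquid.
3. Wash and spin twice more with 400 µL of buffer, pooling the liquids.
4. Spin the pool at 10,000×g for 30 minutes at 4 °C, using tubes if your plates or rotor cannot take that force.
5. Purify extracellular DNA from the supernatant without lysis. Mill only the cell pellet, in lysis buffer.

Before committing the cores, run a replicated pilot on each sediment type. Add about 10^7 copies each of distinguishable gram-positive cells, gram-negative cells and free DNA, and wait 15 minutes. With buffers held constant, extract the cell pellet, the solids, and the two together. Assay a unique single-copy target for each spike in both DNA fractions to reveal crossover, and dilute to check inhibition.

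Percent recovery is 100 × copies per µL of eluate × elution volume in µL ÷ copies added.

If the combination gives less than the pellet alone, omit the solids or give them their own wells. Choose elution volumes and dilutions from these numbers.

Do not skip the pilot, because sediment evidence is thin and experience varies between labs. In soil, compost and sludge, returning the solids can actually help. Compare native 16S yields and profiles too, since fresh spikes probably detach more easily than residents. The slow spin also removes larger cells, so these pellets will not suit a eukaryote survey.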